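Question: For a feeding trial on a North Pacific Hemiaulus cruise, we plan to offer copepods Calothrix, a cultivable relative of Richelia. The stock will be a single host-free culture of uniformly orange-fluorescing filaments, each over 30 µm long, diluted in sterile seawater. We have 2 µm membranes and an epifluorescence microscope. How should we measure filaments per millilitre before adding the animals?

Best answer: People often fear losing filaments through the membrane, but yours are far larger than the pores.

The more interesting issue is identifying things by one marker, which undercounts whenever a variant lacks it. An antibody against one fruit fly species' germ cell protein makes occupied parts of hybrid ovaries look empty, because they contain the other species' version. Similarly, Richelia in North Pacific Hemiaulus hauckii can be red instead of orange, and is then lost among host chloroplasts on filters and has to be sought in crushed live cells.

That error needs a second form of the target. Your suspension contains one, all of it orange, with no host around it. Use the ordinary filter count. Mix the stock, filter measured volumes in triplicate under gentle vacuum, and count orange filaments in random fields. Scale up to the whole filtering area and divide by the volume.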